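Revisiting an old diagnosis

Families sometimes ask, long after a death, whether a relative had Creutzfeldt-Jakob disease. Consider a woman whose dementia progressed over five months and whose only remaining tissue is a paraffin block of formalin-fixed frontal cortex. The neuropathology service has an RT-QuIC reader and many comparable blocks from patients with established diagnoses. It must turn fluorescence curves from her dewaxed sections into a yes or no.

Because such tissue may seed about a thousandfold less than frozen brain, heavy loading seems sensible. Inhibition is seldom the obstacle, probably because dewaxing extracts inhibitors. The danger is that at 10⁻² or 10⁻³ tissue, unaffected brain can mimic disease. Some laboratories see this and others do not, for reasons still unsettled.

Sound testing begins at the microtome. One fresh blade shaves away the block's surface, and another takes the specimen. Any reacting control or doubtful case is cut again in this manner, for repetition may clear a random reaction yet faithfully reproduce contamination.

The service next titrates weak and strong cases, with dozens of identically treated controls, from 10⁻² to 10⁻⁸. It selects the one dilution that divides them most clearly and verifies it on other known blocks. The starting choice, supported by limited evidence, is 10⁻⁴, a thousandfold dilution of 10% homogenate.

The woman's sample is positive if at least two of four wells rise and the mean of all four peaks exceeds the control mean by more than five standard deviations. Signal found only with heavier loading calls for immunohistochemistry.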